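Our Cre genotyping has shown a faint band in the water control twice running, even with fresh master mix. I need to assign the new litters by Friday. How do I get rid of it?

If the band matches your Cre product, it's most likely amplicon contamination in something you haven't replaced, usually the primers, water or pipettes. If it's fuzzy and below about 100 bp, suspect primer dimer. Some Cre products are only about 100 bp themselves, so compare it with a positive on a 2.5 to 3 percent gel, leaving an empty lane between them to exclude spillover.

With your deadline, replace everything at once: unopened water, fresh primer dilutions, new tubes and filter tips. Order new primers today in case the stocks are contaminated. Wipe the bench and racks with fresh 10 percent bleach, leave ten minutes, then rinse, since ethanol won't destroy DNA. Set up away from the gel area, using pipettes that have never handled PCR products. For dimers, use a hot-start enzyme and about 0.2 µM primers.

Run about 30 cycles with water, a lysis buffer blank, known negative DNA and a known positive added last. Include internal control primers so failed reactions aren't scored as negative. If only the lysis blank shows contamination, take fresh ear punches into new buffer.

If the band persists, borrow a neighboring lab's reagents and bench, use primers specific to your Cre line, or send tissue for rapid commercial genotyping. You can assign strong positives provisionally, but keep every pup until you have a clean run.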